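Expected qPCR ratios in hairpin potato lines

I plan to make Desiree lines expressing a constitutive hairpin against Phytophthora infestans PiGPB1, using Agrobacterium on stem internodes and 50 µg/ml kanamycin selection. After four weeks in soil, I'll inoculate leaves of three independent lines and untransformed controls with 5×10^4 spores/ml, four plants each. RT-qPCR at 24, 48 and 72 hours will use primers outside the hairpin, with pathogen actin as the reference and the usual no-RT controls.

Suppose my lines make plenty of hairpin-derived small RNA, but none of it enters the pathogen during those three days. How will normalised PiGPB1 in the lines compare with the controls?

For the hairpin to silence PiGPB1, its RNA has to reach the transcript inside the pathogen. Small RNAs that stay in the potato cells cannot do that, however abundant they are, so any difference would need an indirect cause or a measurement artefact.

One possibility is that transformation and regeneration change the leaves, through insertion effects or somaclonal variation, and that the pathogen responds by expressing less PiGPB1. Your untransformed controls don't share that history. However, merely slowing infection would lower PiGPB1 and pathogen actin together, leaving the ratio alone. To mimic silencing, the altered host would have to shift the pathogen's expression or developmental stage enough to give something like a twofold change, and do so in three independent lines. PiGPB1 expression does vary with development, so an odd line could differ somewhat, particularly as sporulation begins. A consistent fall is unlikely, though, and carryover of kanamycin is an implausible cause after four weeks in soil.

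The other concern is that plant and pathogen RNA are extracted together, so the hairpin transcript could be counted as PiGPB1 and inflate the result. Your primers lie outside the hairpin, which removes that route. Nor should the small RNAs cleave the target once the tissue is ground, because denaturing lysis inactivates the silencing proteins.

You should therefore expect normalised PiGPB1 to be about the same in the lines as in the controls, with a ratio near 1 and a ΔΔCt near zero at 24, 48 and 72 hours. Expression may change over the time course, but it should do so in parallel, so compare each line with controls from the same time point. The 24-hour values will probably be the noisiest because there is little pathogen RNA that early.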